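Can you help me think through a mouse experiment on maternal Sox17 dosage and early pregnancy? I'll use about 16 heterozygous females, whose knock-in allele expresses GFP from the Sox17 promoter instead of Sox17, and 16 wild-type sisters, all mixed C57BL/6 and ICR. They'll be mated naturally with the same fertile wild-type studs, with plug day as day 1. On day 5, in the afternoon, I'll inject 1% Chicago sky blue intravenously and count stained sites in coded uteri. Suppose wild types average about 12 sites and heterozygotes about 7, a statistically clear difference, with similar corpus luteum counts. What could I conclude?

We have about five fewer sites despite similar corpus luteum counts, so the loss comes after ovulation. Could GFP itself be responsible? It would have to prevent roughly 40% of implantations. Yet mice expressing GFP widely and strongly generally breed well, so one copy driven by the Sox17 promoter is an unlikely cause compared with losing a copy of a dosage-sensitive transcription factor.

We should also consider that half the embryos of heterozygous mothers inherit the allele. For that to explain our gap, about five of every six carrier embryos would have to fail by day 5. Sox17 heterozygous embryos routinely implant and develop well beyond this stage, so that is unlikely too. Crossing wild-type females with heterozygous males would confirm it.

We can therefore conclude that maternal Sox17 heterozygosity reduces day 5 implantation sites by about 40% on this background, without an evident ovulation defect, most likely through reduced Sox17 dosage. The dye count doesn't separate poor uterine receptivity from impaired fertilization, oviduct function or delayed attachment. To locate the defect, we would flush and count blastocysts on day 4, then transfer wild-type embryos into both genotypes.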